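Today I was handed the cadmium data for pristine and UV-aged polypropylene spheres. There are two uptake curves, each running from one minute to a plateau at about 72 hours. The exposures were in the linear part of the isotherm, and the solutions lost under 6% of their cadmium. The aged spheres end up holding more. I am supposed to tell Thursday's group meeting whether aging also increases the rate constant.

I should separate the early diffusion transient from k before comparing anything. If I simply force one exponential through zero, fast initial uptake can push k up as much as tenfold without spoiling the plot. A bigger transient in the aged spheres could even disguise a decrease as an increase.

So I'll drop (0,0), clean spheres or not, and fit q = qe − (qe − q0)exp(−kt) with q0 free. That gives me starting values for dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], which I'll integrate from zero with everything positive. I need several guesses for the relaxation time τ, taking the initial rate r0 near q0/τ.

If those runs agree and clear up the early residuals, I'll use their k, though that won't prove the mechanism. If the models are inseparable, I'll show the range.

I also want K = qe/Cw, with load and water concentration both per mass, and ku = K·k alongside k and τ. Stronger partitioning could raise the uptake constant ku even while aging slows release.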